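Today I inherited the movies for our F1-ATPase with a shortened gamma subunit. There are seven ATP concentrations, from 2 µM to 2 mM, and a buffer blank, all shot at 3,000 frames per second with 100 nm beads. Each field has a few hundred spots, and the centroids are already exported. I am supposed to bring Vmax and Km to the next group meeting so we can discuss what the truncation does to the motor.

My biggest decision is which spots count. I am tempted to pull out the handsome doughnuts, but most working motors may look like smudges, and the doughnuts can be the slow ones. I could lose roughly a fifth of Vmax and blame the truncation. Neither Km nor the residuals would warn me. Running the smudges through our angle script would also read low, since jitter across the center drops revolutions. So I need spectra for choosing the beads as well as timing them.

I will start with every track, blank included, and delete only those that jump between beads or whose brightness or radius indicates a pair. For each, I will take the two-sided power spectrum of x + iy, calling the motor's side F and the opposite side R. Noise feeds both about equally, so my score is sum(F − R)/sum(F + R). The sums end at 1,500 Hz and begin at 10 Hz or 5% of the typical rate, whichever is smaller.

Pauses need trimming. I will fit the angle with a robust piecewise trend and keep the longest run above a third of that bead's top speed. The center of a Gaussian fitted to F − R for that run is my revolutions per second.

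My opening cuts will be scores of at least 0.15 overall and 0.2 during the run, with the Gaussian covering at least 80% of the difference area. No ring is required. On a plot of score against apparent angular speed, the blank should be symmetric about zero and ATP should grow a single tail. I will tighten until hardly any blank beads survive, then flip the cuts to estimate false positives. After that I can average by concentration and fit.

I do not know how large the bias is on our microscope. I will define clean beads as having no more than 2% of points inside a third of the fitted radius, check that both estimators agree on them, and then compare their spectral speeds with everyone else's. Any later dwell analysis will still need those clean traces.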